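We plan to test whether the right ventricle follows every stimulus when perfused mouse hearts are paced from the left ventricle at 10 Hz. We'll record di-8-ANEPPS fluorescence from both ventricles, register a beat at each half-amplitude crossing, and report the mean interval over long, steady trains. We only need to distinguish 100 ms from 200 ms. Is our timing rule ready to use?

Recording from a thin wall risks including what lies beneath it, because unresolved neighbours get tallied together. Settled bacteria inflate biofilm measurements in that way. Over the mouse right ventricle, a slow second phase, probably septal, often makes half-amplitude times about 2 ms late. Anyone comparing regional arrival times should inspect the upstrokes and use derivative timing, which roughly halves that error.

Your traces may well have the same offset. However, you are measuring intervals at one site, where a steady offset cancels, and your alternatives differ by 100 ms. A 2 ms shift cannot turn one into the other. Go ahead with half-amplitude timing.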